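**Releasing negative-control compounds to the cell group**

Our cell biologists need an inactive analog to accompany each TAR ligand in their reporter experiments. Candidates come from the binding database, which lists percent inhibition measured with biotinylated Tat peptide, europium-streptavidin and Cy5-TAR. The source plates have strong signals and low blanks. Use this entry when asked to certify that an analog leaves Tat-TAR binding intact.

Streptavidin detection makes "inactive" doubtful, because on either partner it can give bright signal that inhibitors barely reduce.

1. Substitute bulge-deleted RNA and arginine-substituted peptide separately, because specific signal should fall toward background.
2. Confirm that unlabeled wild-type partners compete and unlabeled mutants do not, which demonstrates specific displacement.
3. If either check fails, retest analogs with FLAG-Tat, europium anti-FLAG and short Cy5-TAR, whose weaker signal is displaceable.
4. Certify only from a format passing both checks in our buffer, since evidence across conditions is lacking.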